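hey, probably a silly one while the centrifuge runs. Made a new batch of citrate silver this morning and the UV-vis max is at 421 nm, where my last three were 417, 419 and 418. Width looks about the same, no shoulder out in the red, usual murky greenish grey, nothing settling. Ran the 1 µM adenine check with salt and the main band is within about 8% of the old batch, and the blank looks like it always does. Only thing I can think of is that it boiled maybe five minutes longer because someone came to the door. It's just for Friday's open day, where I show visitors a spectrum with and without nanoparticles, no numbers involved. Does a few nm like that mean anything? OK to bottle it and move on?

Yes, bottle it. A peak at 421 nm against 417 to 419 is ordinary batch variation for citrate silver. The extra boiling might have made the particles slightly larger, but the unchanged width and lack of a red shoulder say they haven't aggregated, and adenine within 8% is very good agreement for homemade colloid.

Keep it in a clean, dated bottle in the fridge, wrapped in foil, and don't let it freeze. On Friday, let it come to room temperature and give it a gentle swirl.

For the demo, add the salt to a fresh aliquot a minute or two before each group, since the signal fades as the aggregates settle. Use the same acquisition settings and vertical scale with and without particles, so autoscaling doesn't spoil the contrast, and save a good pair of spectra beforehand in case the instrument sulks.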